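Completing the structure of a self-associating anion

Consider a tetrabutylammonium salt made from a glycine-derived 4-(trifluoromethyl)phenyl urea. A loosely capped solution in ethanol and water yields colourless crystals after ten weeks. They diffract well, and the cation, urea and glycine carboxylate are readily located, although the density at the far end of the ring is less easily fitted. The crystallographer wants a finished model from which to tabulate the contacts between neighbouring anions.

Test for a planar carboxyl group and analyse the mother liquor by mass spectrometry before building any disorder model. In a salt of this type, weeks in aqueous ethanol can replace aryl CF₃ with COOH. Assuming rotation would then put ten nonexistent electrons into the model, with partial occupancies and restraints disguising the excess.

For the geometric test, refine with the doubtful terminal sites empty. An acid leaves two difference peaks, roughly 1.21 and 1.31 Å from the carbon and coplanar with its bond to the ring. An intact CF₃ leaves a tripod of peaks at about 1.33 Å, or an annulus.

For the chemical test, use negative electrospray at high resolution, with the original solid as a reference. The converted anion weighs 23.998 Da less. Measure washed crystals too, because what crystallises need not represent what remains dissolved.

Adopt whichever group the tests support, and require a featureless residual map, reasonable ellipsoids and balanced charge. A new acid group would change both the compound's identity and the contact table. This reaction rests on narrow evidence, however, and in unrelated CF₃ compounds ordinary disorder remains the likelier explanation.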